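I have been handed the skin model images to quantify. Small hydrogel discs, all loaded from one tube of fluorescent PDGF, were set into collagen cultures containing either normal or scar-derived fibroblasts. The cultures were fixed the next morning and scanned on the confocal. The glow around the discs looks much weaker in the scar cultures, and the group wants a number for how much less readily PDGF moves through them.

Most people would mask the discs and compare the surroundings. But the cultures could drain or degrade their discs' protein unequally, so a weak glow today may have been the stronger one yesterday. I need earlier cultures, fixed in parallel. In each, I'll measure a thin band just inside the disc's edge, unsaturated and with blank-disc background subtracted. I'll compare gradients only at early times when those signals match. Dividing by final disc brightness would ignore earlier output. If I only get this endpoint and the scar discs are depleted, I'll report that source and tissue effects cannot be separated.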